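A poor Nanopore sequencing library is easily misread as a call for more DNA. With certain extracts, however, extra volume brings extra elution buffer, which reportedly inhibits library preparation, possibly through its azide preservative.

Likewise, routine desalting of immune peptides can reduce the number identified by mass spectrometry. Some are lost, while detergents and polymers come through and probably suppress the ionisation of the rest. Both preparations deliver something unwanted along with the target.

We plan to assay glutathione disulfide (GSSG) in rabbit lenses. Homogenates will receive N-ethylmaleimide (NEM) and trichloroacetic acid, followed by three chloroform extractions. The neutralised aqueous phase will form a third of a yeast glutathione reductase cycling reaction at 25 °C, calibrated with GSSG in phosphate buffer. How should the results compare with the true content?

The samples have a chemical history that the calibrators lack. If its residues hinder detection, only the samples suffer, and they read low.

| Part | Sequencing | Peptides | Lenses |
|---|---|---|---|
| Target | DNA | Peptides | GSSG |
| Suspected passenger | Buffer | Detergents, polymers | Dissolved chloroform |
| Vulnerable step | Library reaction | Ionisation | Reductase cycling |

Expect an underestimate, making the lenses seem less oxidised than they are. Its size in this tissue needs checking.

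The solvent that removes NEM can itself slow the reductase. Under blood assay conditions, dichloromethane takes about half the rate, chloroform somewhat more and ethyl acetate most of it. Use three extractions with five volumes of 1-octanol instead, discarding the upper layer each time. This keeps about 95% of the rate and needs no evaporation. Take the calibrators through every step, and confirm that GSSG added to lens homogenate is fully recovered.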